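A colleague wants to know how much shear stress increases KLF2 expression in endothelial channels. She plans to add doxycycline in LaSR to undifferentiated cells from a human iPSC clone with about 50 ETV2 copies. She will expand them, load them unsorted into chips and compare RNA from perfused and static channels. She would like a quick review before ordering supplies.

Even abundant ETV2 does not produce equally pure endothelium in all media. LaSR can leave around two thirds of such a culture non-endothelial, so her KLF2 measurement could average over a patchwork of cell types. Plain DMEM/F12 cuts that remainder to a tenth or less. Insulin worsens purity, though how much of the difference between media it accounts for remains open.

Given that the ranking varies between labs, she should spend one plate checking it. She should seed 100,000–300,000 cells/cm² on Matrigel, using one density that nears confluence in a day. Wells then get 1 µg/mL doxycycline in LaSR or in DMEM/F12 with or without insulin. After three days, she should determine CD31+CD144+ purity and yield per input cell.

A falling cell count is no reason to stop. Transfer to collagen IV and hECSR (human endothelial serum-free medium containing 2% B-27 and 20 ng/mL FGF2) lets the survivors multiply.

My recommendation is to hold the chips until then, and replace LaSR only if plain medium gives purer cells in sufficient numbers to line them.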